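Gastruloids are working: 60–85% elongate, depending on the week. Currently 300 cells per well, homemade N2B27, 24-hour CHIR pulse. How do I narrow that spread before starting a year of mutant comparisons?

Your best bet is to standardise the starting cells, followed by the medium. That range is fairly normal, so I'd only tighten things, in this order.

1. Bank enough low-passage vials for the year. Use a fixed number of passages after thawing, with the same seeding density, harvest time and 2i exposure, since starting state shifts the CHIR response.

2. Reserve single lots of N2 components, B27 and any serum. Use N2B27 within two weeks, and freeze CHIR in single-use aliquots.

3. Fix the pulse timing, usually 48 to 72 hours, to within an hour. Test 2, 3 and 4 µM CHIR once, and choose a dose on the plateau.

4. Count live single cells, wash twice to remove the old medium and remix the reservoir often. Fill the outer wells with PBS.

Photograph aggregates at 48 hours over three pilot runs. If poor weeks track with diameter, look at counting and cell health. If size is steady, compare two cultures in two medium batches to see which the problem follows.

Some spread will remain, so put matched wild-type controls on every plate, use two or three clones per genotype and treat each run as a replicate. Score aspect ratio blind, and decide now what control result would disqualify a run.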